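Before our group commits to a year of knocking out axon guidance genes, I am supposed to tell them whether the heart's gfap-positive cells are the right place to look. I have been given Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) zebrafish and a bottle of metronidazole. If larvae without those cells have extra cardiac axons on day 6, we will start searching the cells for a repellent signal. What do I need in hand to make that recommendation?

I need to know whose loss produces the axons. Dosing the water would be easiest, but gfap puts nitroreductase in the central nervous system too. Extra axons might then reflect damage there, and we would spend the year on the wrong cells.

Caudal vein injection kills the heart population and increases cardiac axon counts in this line. It leaves the retina looking intact, though I have only thin fluorescence evidence for that, from fish possibly sorted for that very trait. I will inject 10 mM drug from a foil-wrapped tube on day 4, with DMSO injections alongside. Each treated larva stays in only if its heart mCherry drops below control levels while its retinal mCherry holds.

The eye cannot vouch for the brain, so my recommendation also needs the laser. On day 5, I will ablate the same heart cells in undosed siblings and hit gfap-negative cardiac spots in controls.

I expect more axons by both routes on day 6. With that match in hand, I will recommend starting the knockouts in the cardiac cells.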